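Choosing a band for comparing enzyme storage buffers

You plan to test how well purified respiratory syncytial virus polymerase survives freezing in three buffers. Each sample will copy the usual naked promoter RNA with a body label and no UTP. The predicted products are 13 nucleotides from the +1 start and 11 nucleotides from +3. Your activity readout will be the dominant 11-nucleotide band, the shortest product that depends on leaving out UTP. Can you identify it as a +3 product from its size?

Yes, assign it by length. Size becomes misleading in this assay when the longer band is counted as upstream initiation, because some +3 RNA appears there too. That extra length probably comes from read-through of the first stop, although slippage is also possible.

Your readout, however, is the dominant, shortest omission-dependent band. Both proposed mechanisms only lengthen RNA, so neither would move a +1 product down to 11 nucleotides. Labeling of 5′ ends with γ-GTP also agrees with the downstream assignment of this band in this system. You have no need to repeat that work.

1. Thaw the samples and use equal amounts of enzyme. Keep template, nucleotides, label and incubation time the same, and balance the buffer carried into each reaction.

2. Choose an incubation time over which product is still accumulating steadily, and include an unfrozen reference sample.

3. Run a reaction containing all four nucleotides, so that you can tell the omission-dependent band from prematurely terminated products. Include inactive enzyme to show background labeling.

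4. Separate the products on a denaturing gel with single-nucleotide resolution. Use RNA markers with matching end chemistry, since terminal phosphates affect the mobility of short RNAs.

5. Locate the 11-mer, measure it on an unsaturated exposure, and subtract the local background.

6. Divide each signal by that of the unfrozen reference, and compare the buffers across replicates. The same product is measured in every lane, so no adjustment for labeled residues is needed.

Label the band as the +3 product, report its relative yield, and choose the buffer that preserves the most activity.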